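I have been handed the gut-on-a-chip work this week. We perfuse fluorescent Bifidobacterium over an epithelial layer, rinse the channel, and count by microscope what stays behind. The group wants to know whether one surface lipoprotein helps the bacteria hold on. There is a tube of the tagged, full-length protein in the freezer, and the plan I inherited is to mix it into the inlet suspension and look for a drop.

A quick run could make me reject a real adhesin. The intact protein might grip both bacteria and epithelium, tethering enough extra bacteria to hide any blocking or even multiply the count. I will first check binding to each partner by flow cytometry against antibody-only controls. If both stain, I need the ligand-binding domain alone, verified to bind epithelium while leaving bacteria at background. Then I will run fragment, intact protein and irrelevant protein in parallel channels. Fewer bacteria with the fragment and more with the intact protein would support bridging and a role in attachment.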